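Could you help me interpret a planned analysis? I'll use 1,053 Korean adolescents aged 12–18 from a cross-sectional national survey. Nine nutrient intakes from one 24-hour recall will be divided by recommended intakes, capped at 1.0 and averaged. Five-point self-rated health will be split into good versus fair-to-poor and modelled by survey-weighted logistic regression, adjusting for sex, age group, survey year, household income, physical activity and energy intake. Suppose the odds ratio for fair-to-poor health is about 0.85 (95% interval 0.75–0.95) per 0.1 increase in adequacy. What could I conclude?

My first thought is that one recall captures habitual diet noisily. If roughly half the score's variance is day-to-day fluctuation, an observed 0.85 could correspond to about 0.72 for usual intake. Random error of this kind would generally weaken the association.

I also wonder whether capping and energy adjustment leave enough variation. Protein will often saturate, but calcium and vitamins A and C, if included, usually won't. With a remaining standard deviation of roughly 0.1 and perhaps 400 fair-to-poor responses, I estimate a log-odds standard error near 0.06 before design effects, close to what your interval implies.

Direction is harder to settle. Low mood could affect both eating and health ratings, and feeling unwell could change diet. Either could plausibly account for part of an association this size.

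I would conclude that, among Korean adolescents with similar energy intake and other measured covariates, each 0.1 higher mean adequacy is associated with about 15% lower odds of fair-to-poor self-rated health, with an interval of 5% to 25% lower. From an illustrative prevalence of 40%, that corresponds to about 36%. This is a credible, modest association, although it doesn't establish that improving diet improves health or identify which nutrient matters.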